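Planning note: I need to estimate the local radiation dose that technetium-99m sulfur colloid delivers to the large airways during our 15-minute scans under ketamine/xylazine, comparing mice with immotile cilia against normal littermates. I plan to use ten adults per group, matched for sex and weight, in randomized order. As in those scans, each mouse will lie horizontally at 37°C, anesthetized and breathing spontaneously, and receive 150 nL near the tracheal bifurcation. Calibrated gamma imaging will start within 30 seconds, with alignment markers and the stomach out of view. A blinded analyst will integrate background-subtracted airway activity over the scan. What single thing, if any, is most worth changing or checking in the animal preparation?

The quantity required is the airway dose delivered during the existing 15-minute scans. It depends on how much activity is deposited and how long it stays, so the preparation should be judged by how faithfully it reproduces those scans.

The most obvious concern is that ketamine/xylazine can slow mucociliary clearance, making normal mice retain colloid more like those with immotile cilia. That would matter in an estimate of clearance in awake animals. Here, however, the scans of interest use the same anesthetic, so any slowing contributes to the real dose, and changing the regimen would make the estimate less relevant. The same reasoning covers horizontal posture, spontaneous breathing and any disturbance of the airway lining by the 150 nL droplet. Holding the mice at 37°C also prevents variable cooling from altering ciliary beating.

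Mice with immotile cilia may have accumulated mucus or reversed organ placement. Mucus-related retention is part of the difference being measured, while the trachea remains near the midline and alignment markers support consistent positioning. Swallowed colloid could add counts, but its passage through the esophagus should be transient, and the stomach, where it collects, is out of view. Matching for sex and weight limits differences in airway size, and randomization and blinding address order and analyst effects.

Timing introduces little error. The first 30 seconds represent at most about 3% of the scan, too little for the unobserved interval to change the integral much. With a six-hour half-life, technetium-99m decays by only about 3% over 15 minutes, and that loss properly belongs in the integrated activity. Converting the integral to absorbed dose requires the usual assumptions about tissue mass and energy deposition, which belong to the calculation and call for no different handling of the mice.

None of these concerns poses a material risk of misrepresenting the dose under the actual scanning conditions, so the animal preparation should go ahead as planned.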